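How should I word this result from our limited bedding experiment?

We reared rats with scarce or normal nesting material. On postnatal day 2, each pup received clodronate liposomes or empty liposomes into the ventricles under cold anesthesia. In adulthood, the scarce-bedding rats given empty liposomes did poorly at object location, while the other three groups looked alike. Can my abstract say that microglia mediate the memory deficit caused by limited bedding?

Best answer: That goes beyond your groups. Microglia swallow empty liposomes, which can alter them in newborns, and chilling and injection are challenges too. Perhaps limited bedding harms memory only alongside this second hit. Clodronate would remove the cells responding to both, preventing a deficit your protocol helped create.

To find out, run uninjected, saline, empty liposome and clodronate groups under both bedding conditions. For each treatment and sex, subtract the normal-bedding mean from the scarce-bedding mean. Compare those differences using interaction contrasts with confidence intervals.

Your claim is supported if all three controls show a similar deficit and clodronate shrinks it. A deficit with empty liposomes alone points to the vehicle. One with saline and empty liposomes, but absent without injection, points to the procedure.

The second-hit explanation is unproven, and I would worry less if this deficit were established in uninjected rats of the same sex and testing age. For now, write: "Limited bedding impaired memory in rats given empty liposomes, and depletion prevented this. The deficit may require stress combined with liposomes or the injection procedure."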